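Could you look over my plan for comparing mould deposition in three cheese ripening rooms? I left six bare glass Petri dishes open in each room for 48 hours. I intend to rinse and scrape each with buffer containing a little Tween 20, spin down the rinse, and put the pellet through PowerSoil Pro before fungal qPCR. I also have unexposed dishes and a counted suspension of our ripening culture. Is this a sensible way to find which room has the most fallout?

Yes, your plan suits these samples. I would worry about a release step if the spores were on adhesive film, because soaking that in acetone or ethanol and extracting the dried remains can cost all the signal. In that case, you would bead-beat the film, assuming its glue could withstand it. Your spores are lying on bare glass and will be pelleted from an aqueous rinse, so go ahead.

1. Rinse and scrape every dish with the same volume and for the same time, so that handling does not favour one room.
2. Centrifuge the rinses and remove the liquid carefully, since the pellets may be invisible.
3. Resuspend each pellet in 800 µL of lysis buffer, transfer it to a bead tube and follow the kit.
4. Process the unexposed dishes and a reagent blank alongside, with your counted culture as a positive control.
5. Multiply copies per reaction by elution volume divided by template volume.

Divide those totals by dish area and exposure time, then compare the rooms, showing the spread among dishes.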